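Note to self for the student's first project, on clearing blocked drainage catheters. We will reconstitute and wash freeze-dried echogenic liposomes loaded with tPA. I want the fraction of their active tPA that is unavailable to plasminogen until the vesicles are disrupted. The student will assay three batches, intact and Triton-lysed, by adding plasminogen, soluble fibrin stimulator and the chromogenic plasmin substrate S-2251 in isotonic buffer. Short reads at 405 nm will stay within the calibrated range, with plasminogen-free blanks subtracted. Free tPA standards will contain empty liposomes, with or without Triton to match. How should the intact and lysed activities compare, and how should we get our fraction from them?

Plasminogen is far too large to cross an intact bilayer, so the intact sample should report free and accessible surface tPA. Lysis adds the enzyme that was enclosed or masked by lipid. I therefore expect lysed activity to be higher, provided the two readings are on the same scale.

Triton could upset that by changing tPA or plasmin activity, fibrin stimulation or adsorption to the plate. The lipid could also affect activation. However, the standards contain empty liposomes with and without Triton, so each condition has a curve carrying those effects. Echogenic vesicles scatter at 405 nm and detergent clears them, but the corresponding plasminogen-free blanks remove that difference, along with any direct cleavage of S-2251 by tPA.

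Could the assay itself open the vesicles? The buffer is isotonic, plasmin does not digest phospholipids, and I have no good reason to expect the stimulator or substrate to permeabilize a bilayer to a protein this large. Fibrin may bind exposed tPA and cluster vesicles, but short reads limit both aggregation and slow leakage. Freeze-drying and reconstitution can release or inactivate enzyme, but washing removes released material, and inactive enzyme contributes to neither reading. My result will describe the washed preparation. It will not distinguish luminal from lipid-masked tPA, and my question does not require that.

Because plasmin accumulates during the read, I would take the slope of blank-corrected absorbance against time squared, convert it to tPA activity using the matching curve, and correct for dilution. The unavailable fraction is then (lysed − intact)/lysed. Equal calibrated activities would mean no detectable hidden pool.

The existing controls leave little risk of mistaking a detergent or optical effect for release. The student can go ahead as planned, calculating the fraction separately for each batch and reporting all three values with their mean.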